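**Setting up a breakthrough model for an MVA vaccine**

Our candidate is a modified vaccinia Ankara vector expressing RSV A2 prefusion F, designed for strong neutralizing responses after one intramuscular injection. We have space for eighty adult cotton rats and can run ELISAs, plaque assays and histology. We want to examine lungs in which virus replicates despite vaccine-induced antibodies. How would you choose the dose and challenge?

**Best answer**

You are looking for the interval between a detectable response and an effective one. For a potent intervention against its intended target, that interval can be so narrow that diluting the treatment just turns successes into nonresponders. With an A2 challenge, you might spend all eighty rats and get only protected seropositives and infected seronegatives. I can't say that MVA behaves this way, but I would check before committing the colony.

An A2-based Ad26 prefusion F vaccine certainly does. Going from 10⁵ to 10⁶ pfu of A2 leaves its seropositive rats protected and tends to inflame control lungs as well. The useful interval opens when a subgroup B strain meets borderline vaccination, which for Ad26 means 2×10⁵ to 6×10⁵ viral particles.

Borrow that combination and find your own dose. Pilot two- to threefold MVA dilutions, bleed before challenge, give 10⁵ pfu of RSV B Wash 18537 at week seven, and take lungs five days later. Look for roughly three quarters seroconversion, and confirm that some of those responders yield plaques before filling the remaining cages.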